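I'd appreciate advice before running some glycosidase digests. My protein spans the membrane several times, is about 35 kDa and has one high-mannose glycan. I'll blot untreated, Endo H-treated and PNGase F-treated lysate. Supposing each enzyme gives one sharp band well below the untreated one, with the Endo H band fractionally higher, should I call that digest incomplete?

No, that pattern alone wouldn't show incomplete digestion. With one glycan, a partial digest should leave some signal at the untreated height, so look there first.

Even a finished Endo H digest can run slightly above the PNGase F product. The likeliest explanation is the GlcNAc that Endo H leaves behind, but PNGase F also changes asparagine to aspartate, and that charge might produce the offset. This rests on thin evidence from Drosophila rhodopsin, and a similar size doesn't guarantee that your protein will behave alike.

To see whether your offset is real, bring both completed digests into the same final buffer, stop them and combine a portion of each. Run that next to the individual digests and untreated lysate, in duplicate. A repeatable doublet means the products really separate. A single band means this gel cannot support a claim about one sugar versus none, which would need better separation or mass spectrometry.

For your present question, if nothing remains at the starting height, accept the digest and record the protein as Endo H-sensitive.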